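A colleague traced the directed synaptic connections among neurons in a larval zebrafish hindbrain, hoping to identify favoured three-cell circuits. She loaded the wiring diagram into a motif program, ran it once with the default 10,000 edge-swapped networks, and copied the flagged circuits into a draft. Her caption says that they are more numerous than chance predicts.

These circuits are only candidates so far. Successive swapped networks can be so alike that another run gives very different significance. She should run at least four chains with different seeds and compare their histograms, means, spreads and verdicts. If they disagree, she should add swaps before and between samples, and call significance unresolved if that fails. She must also check whether the program tested counts or shares of all connected three-cell subgraphs. These can give opposite answers, so she should compute both and reserve "more numerous" for counts.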